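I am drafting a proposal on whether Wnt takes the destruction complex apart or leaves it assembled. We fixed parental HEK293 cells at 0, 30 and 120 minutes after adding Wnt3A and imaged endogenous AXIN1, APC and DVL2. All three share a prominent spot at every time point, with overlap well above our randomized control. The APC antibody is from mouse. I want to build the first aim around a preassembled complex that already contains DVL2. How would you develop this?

A shared spot can form in these cells before any Wnt is added. HEK293 constitutively produces the adenoviral protein E1B-55k, which packs the cell's own AXIN1, APC, DVL2 and tankyrase into an aggregate beside the nucleus. Usually there is one, measuring 1–4 µm. It needs no overexpression and beats a randomized control because the proteins truly are together. Your overlap therefore cannot yet support preassembly.

Not every lab sees prominent bodies, and AXIN1 can lie near the nucleus in cells without E1B-55k, so identify your spot before writing the aim.

First, repeat the time course with an E1B-55k co-stain and count how many spots carry it. If that antibody is also from mouse, conjugate it directly or pair it with AXIN1 on parallel coverslips.

Second, define background using E1B-55k-negative cells and make a three-dimensional mask. Fill its cavities, because E1B-55k coats the outside of the aggregate, and pad it according to optical resolution and channel misalignment. This rule lacks formal benchmarking, so review the masks by eye.

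Third, score objects overlapping the mask as a separate class, without relying on diameter. Remove them before thresholding weaker foci. Record aggregates, remaining foci and diffuse signal in at least 100 cells per condition and time point.

Fourth, deplete E1B-55k with two independent siRNAs beside a control, check by immunoblot at about 72 hours, and stimulate again. Expect most aggregates to disperse, and mask leftover rods too. Add γ-tubulin staining to see whether any centrosomal bodies persist, as their relationship to E1B-55k is unresolved. Carry the knockdown into your signaling assays, since it can change the Wnt response.

Finally, run the time course in an unrelated, Wnt-responsive line lacking E1B-55k. I would make this the proposal's main system, because image processing cannot undo sequestration.

Pursue preassembly if DVL2 still accompanies AXIN1 and APC before stimulation there and after knockdown. Diffuse staining would leave the question open, since native complexes may be below confocal resolution.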